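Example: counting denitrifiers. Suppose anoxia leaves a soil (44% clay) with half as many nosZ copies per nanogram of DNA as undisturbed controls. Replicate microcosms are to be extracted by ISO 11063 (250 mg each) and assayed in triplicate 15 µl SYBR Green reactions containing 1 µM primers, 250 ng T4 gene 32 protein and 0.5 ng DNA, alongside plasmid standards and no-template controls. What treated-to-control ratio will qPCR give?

In qPCR, the target roughly doubles each cycle, and SYBR Green fluorescence crosses a threshold once enough product has accumulated. A sample with half as many starting copies needs about one extra cycle to get there. The plasmid standards convert threshold cycles into copy numbers, and because every reaction receives 0.5 ng of DNA, those numbers can be compared directly as copies per nanogram. Clay can bind DNA and reduce recovery, but loading equal masses compensates for differences in total yield.

Soil extracts can also carry humic substances that inhibit the polymerase, so it is reasonable to ask whether inhibition could distort the comparison. To change the ratio, it would have to be appreciable in the final reaction and stronger in one treatment than in the other. Neither is likely here. Soil extracts commonly contain several to tens of nanograms of DNA per microlitre, so 0.5 ng represents only a small fraction of a microlitre of extract in a 15 µl reaction, a dilution of very roughly a hundredfold or more. The T4 gene 32 protein provides further protection against inhibition. Both groups are also the same soil extracted in the same way, so any slight remaining effect should lower both counts similarly and largely cancel in the ratio.

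The assay should therefore give a **treated-to-control ratio of about 0.5**. For illustration, if the controls contain 2,000 nosZ copies per reaction, the anoxic samples will contain about 1,000, corresponding to 4,000 and 2,000 copies per nanogram. The anoxic samples will cross the threshold about 1.0 cycle later at perfect efficiency, or about 1.1 cycles later at 90% efficiency. Technical triplicates typically agree within roughly 0.2 cycles, so the assay can resolve this twofold decrease, with variation among microcosms setting the uncertainty around it.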